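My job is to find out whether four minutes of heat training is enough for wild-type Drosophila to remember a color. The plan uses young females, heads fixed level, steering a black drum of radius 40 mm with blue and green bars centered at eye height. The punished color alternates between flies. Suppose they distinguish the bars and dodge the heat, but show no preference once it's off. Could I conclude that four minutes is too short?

I'd be blaming the training for a null obtained with the cue at just one place on the retina. That assumes that anywhere an animal can see something is also somewhere it can learn about it. But memory can depend on position when discrimination hardly does, and escaping a punishment while it's happening requires no memory at all. Both of my reassuring observations could therefore hold in a layout that yields no learning score.

Here the place is the eye's equator, against black. In that arrangement, blue versus green memory can be indistinguishable from zero, and lowering the bars doesn't help, whereas the same bars 20° higher are remembered. I couldn't have deduced that from the eye's anatomy, and the mechanism is unknown. It means that I might reject a perfectly adequate schedule, then waste weeks lengthening the training. The supposed result would say very little about duration.

To make the question answerable, I need the bars centered about 20° above the equator. Height is radius times the tangent of elevation, so bars 20° tall should run from 7.0 to 23.1 mm above the eye. I'll verify that each head is level with the clamp oriented as in the rig. Then I'll confirm that full-length training gives a heat-off preference at that position, and only afterward try four minutes in fresh flies.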